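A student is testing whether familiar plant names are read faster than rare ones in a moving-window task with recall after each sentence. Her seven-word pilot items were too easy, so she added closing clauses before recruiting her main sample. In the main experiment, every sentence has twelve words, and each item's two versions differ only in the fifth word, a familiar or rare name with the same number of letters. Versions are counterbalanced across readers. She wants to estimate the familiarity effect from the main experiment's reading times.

A hasty verdict that the added clauses spoiled her comparison would discard a valid result. Lengthening can reduce time on unchanged words by roughly a quarter, which matters when one condition has longer sentences than another. Both of her conditions have twelve words. We can derive the analysis from that fact.

First, treat influences on reading time as approximately multiplicative, so that they add on the log scale:

log(RT) = a + bF + cL + dT + u + v + e.

Here a is the baseline, F is −0.5 for familiar names and +0.5 for rare ones, L is sentence length, and T is standardized trial number. The terms u, v and e represent the reader, the item and residual noise.

Second, subtract the expected value for familiar names from that for rare names at the same point in the session. Counterbalancing removes the reader and item terms, and noise averages to zero, leaving:

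difference = b + c × (L_rare − L_familiar).

Third, insert her lengths. The second term becomes c × (12 − 12) = 0, whatever the value of c. The difference is simply b. Had she borrowed the familiar condition from her pilot, that term would have remained, inseparable from familiarity.

Fourth, absorb the constant cL into the intercept and fit the ordinary model to times on the plant name:

log(RT) ~ familiarity + trial + (1 | participant) + (1 | item).

She should add random slopes for familiarity where the data support them.

Fifth, calculate 100 × (exp(b) − 1), and transform the confidence limits in the same way. A positive value means that rare names take longer.

She can report this as the familiarity effect in her twelve-word sentences, with no length correction and no additional control group.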